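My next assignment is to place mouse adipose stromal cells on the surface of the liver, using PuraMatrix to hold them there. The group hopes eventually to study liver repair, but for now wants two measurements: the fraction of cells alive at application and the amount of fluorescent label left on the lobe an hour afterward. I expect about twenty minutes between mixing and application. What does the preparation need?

PuraMatrix comes acidic, and my instinct would be to correct that before cells touch it. With rat fetal membrane stromal cells, though, NaOH neutralization increases death within ten minutes, whereas acidic gel at 0.8–1.0% preserves them for an hour. The sonicated, centrifuged neutral version spares cells but almost entirely leaves a beating rat heart within an hour, despite clinging to a tilted plate.

Those effects concern other cells and another organ, so they give me a starting recipe and a reason to check it. I will combine 26 µL of sonicated, unneutralized 2.5% stock with 14 µL of 57% (w/v) sucrose, then gently add a million cells in 40 µL of Hanks' balanced salt solution. That gives 0.8% peptide.

I will compare dead-cell staining with saline at ten minutes and at a full hour, even though my expected wait is shorter. Then I will look for labeled cells on the living liver an hour after application, since adhesion to plastic can mislead. I will adopt the acidic formulation once it passes both checks.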